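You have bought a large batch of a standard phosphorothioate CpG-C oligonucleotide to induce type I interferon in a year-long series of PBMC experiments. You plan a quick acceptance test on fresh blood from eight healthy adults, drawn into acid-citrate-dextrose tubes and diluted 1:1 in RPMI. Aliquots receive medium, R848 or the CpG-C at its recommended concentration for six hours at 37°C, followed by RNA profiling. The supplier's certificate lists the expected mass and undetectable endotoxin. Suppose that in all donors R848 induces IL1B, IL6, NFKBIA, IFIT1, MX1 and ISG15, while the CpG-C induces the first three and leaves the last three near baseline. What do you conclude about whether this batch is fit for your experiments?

Your CpG-C produced an inflammatory response without an interferon signature in all eight donors, so donor variation is a poor explanation. R848 induced both sets of genes, which shows that the cells were responsive and the profiling could detect interferon-stimulated transcripts. Endotoxin is an unlikely source of the inflammatory signal given the certificate, and the correct mass argues against a gross synthesis error.

It is tempting to blame the batch, since mass does not establish the base order or the duplex formation that helps CpG-C induce interferon. But that reading requires your test to be one that a good batch would pass, and R848 does not establish this. It is a small molecule that reaches TLR7 and TLR8 readily. CpG-C is a large polyanion that must be taken up by rare plasmacytoid dendritic cells and signal through TLR9 in the right endosomal compartment.

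Your cultures also differ considerably from the PBMC cultures you intend to use. They contain a large fraction of plasma, whose proteins bind phosphorothioate oligonucleotides and can alter their availability and uptake. They also retain citrate, which lowers free calcium and magnesium, and dilution in RPMI will not fully reverse that. These conditions could weaken the interferon response to a sound oligonucleotide while sparing the response to R848, although results on this in whole blood differ between labs. Inflammatory transcripts could still arise from other cells or by other routes, so their presence does not show that the dendritic cells were properly stimulated.

Timing may contribute, because interferon must be secreted before it induces those three genes. I would ordinarily expect some signal by six hours in isolated cells, however, so I suspect the blood conditions more than the duration alone.

I would treat this result as inconclusive about the batch and hold off on either accepting or returning it. Test it overnight on washed PBMCs from a few donors in your intended medium, alongside a known active CpG-C lot, and measure secreted IFN-α. Accept it if the two perform comparably. I am confident the present test cannot justify rejection, and I think it more likely than not that the batch will pass.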